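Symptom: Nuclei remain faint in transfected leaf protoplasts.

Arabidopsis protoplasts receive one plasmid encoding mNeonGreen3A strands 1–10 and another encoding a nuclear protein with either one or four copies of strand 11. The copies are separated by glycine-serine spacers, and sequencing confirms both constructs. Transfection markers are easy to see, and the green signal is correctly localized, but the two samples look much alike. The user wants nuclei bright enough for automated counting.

A quick verdict would blame poor plant expression or too little large fragment, and prescribe more DNA or more copies. Yet little improvement is normal for four native mNeonGreen3A strands, even with abundant partner. The probable cause is hydrophobic association among the repeats, which makes them unavailable for complementation. The main corrective action is to change the strand itself.

1. Locate the contacts. Predict the structure of the isolated array and compare it with the complete barrel. Look at the two terminal methionines, which join the predicted cluster but, like the aspartate before them, add little to the fold.

2. Rebuild every repeat without those three residues. Follow positions 1–13 with one aspartate or with two, so that adjacent units may repel. Prepare both forms with and without the more polar tyrosine at position 12, and preserve the spacers.

3. Mount the arrays on H2B or a trimmed SUMO domain, because free arrays fluoresce weakly. If a supplier cannot synthesize them, double shorter units through repeated BglII/BamHI ligation. The junction encodes glycine and serine within the spacer.

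4. Run the candidates at full repeat number beside the original array. Do not shortlist them by single-tag performance. Encode a reference fluorophore on the tag transcript and a different marker with the large fragment, choosing colors separable from chlorophyll. Use four parts large-fragment plasmid to one part tag plasmid, with the same total DNA throughout.

5. Score marker-positive protoplasts. Brightness B is the median of split signal divided by reference signal, and the gain for n copies is B(n)/B(1). Include intact mNeonGreen3A, since an edit that damages the single tag can produce an impressive gain from a mediocre array.

6. Check that emission is unaltered and examine the highest expressers for aggregates, especially with longer arrays.

The proposed cause rests on a moderately confident prediction, and some edits may not help. Let the measurements in your own protoplasts settle the choice.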